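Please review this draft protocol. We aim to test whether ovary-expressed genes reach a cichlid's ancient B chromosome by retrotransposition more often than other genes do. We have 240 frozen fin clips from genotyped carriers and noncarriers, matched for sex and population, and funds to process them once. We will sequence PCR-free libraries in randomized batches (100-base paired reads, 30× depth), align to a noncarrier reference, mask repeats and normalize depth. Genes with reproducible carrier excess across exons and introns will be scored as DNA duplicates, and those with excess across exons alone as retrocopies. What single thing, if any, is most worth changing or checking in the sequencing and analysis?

The comparison depends on detecting B-linked copies and then assigning their origin correctly. Detection is well provided for. One extra copy against a diploid background raises depth by about 50%, readily measurable with 240 fish at 30×. Matching limits confounding by sex and population, while PCR-free libraries, randomized batches and repeat masking address the main technical sources of false excess. Fin tissue is suitable provided the B is present somatically, as routine carrier genotyping would imply.

Classification is more vulnerable because the chromosome is ancient and the reference lacks it. A B-derived read contributes depth only if it still aligns to its A-chromosome counterpart. After a DNA duplication, introns generally accumulate substitutions, indels and transposon insertions faster than exons that remain under selection. Their reads can fail to align while exonic reads still map, and repeat masking removes further intronic evidence. An old, intron-containing duplicate can therefore show excess over exons alone and be scored as a retrocopy.

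This error need not fall equally on both gene classes. If ovary-expressed copies are preferentially conserved, for example because they assist transmission through female meiosis, they would be especially likely to show that pattern. The predicted enrichment could then appear without any difference in retrotransposition, and more samples would only reproduce it more precisely.

The two origins do differ structurally. A retrocopy has exons joined directly in genomic DNA, whereas a DNA duplicate has exons adjoining intronic sequence, however diverged. Reads of 100 bases can span these boundaries, and pooling carriers gives ample coverage, so the sequencing can stand.

The risk worth fixing is that diverged DNA duplicates will masquerade as retrocopies. Require carrier-specific exon–exon junctions for every retrocopy call, recovering them by local assembly that includes clipped and unmapped reads, and leave genes with exon-only excess but no resolved boundaries unclassified.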